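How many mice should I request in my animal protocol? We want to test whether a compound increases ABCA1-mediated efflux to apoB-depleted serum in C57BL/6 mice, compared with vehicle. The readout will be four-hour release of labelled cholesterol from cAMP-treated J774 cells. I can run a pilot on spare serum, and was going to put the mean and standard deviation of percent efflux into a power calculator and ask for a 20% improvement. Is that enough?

Base the calculation on the efflux that cAMP adds. In your system that is two percentage points or less, at most around a fifth of the total. A 20% rise in the total is therefore about as large as the whole increment, or larger. A 20% rise in the increment is 0.4 points at best, and your calculation would not be sized for it.

Run the pilot this way.

1. Treat sera from individual mice with 0.4 volumes of 20% PEG 8000 in 200 mM glycine, pH 7.4. Use the supernatants at 2.8%, which equals 2% serum.

2. Give labelled cells 16-18 hours with or without 0.3 mM cpt-cAMP. Test every serum on both, in triplicate, for four hours.

3. Put serum-free blanks and lipid-free apoA-I on that plate under both conditions. If cAMP barely raises apoA-I efflux, fix the cells or induction first. If it raises it severalfold, proceed even with tiny serum increments.

4. Compute 100 × medium counts / (medium + cell counts), subtract the appropriate blank, and take each mouse's treated-minus-untreated difference. Keep the negative ones.

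5. Estimate each difference's standard error as sqrt(s1²/n1 + s2²/n2), using the standard deviations and well counts, and add an s²/n term under the root for each blank. If this is large relative to the spread among mice, add wells.

6. Find the standard deviation, SD, of the increments across mice, and choose the smallest worthwhile change, d, which will be a fraction of a point. For 80% power at a two-sided 5% level, you need roughly 16 × SD²/d² mice per group. Wells do not count as animals.

Request that number, and state in the protocol that every serum will be run both ways, with the increment reported as the ABCA1 proxy next to both totals.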